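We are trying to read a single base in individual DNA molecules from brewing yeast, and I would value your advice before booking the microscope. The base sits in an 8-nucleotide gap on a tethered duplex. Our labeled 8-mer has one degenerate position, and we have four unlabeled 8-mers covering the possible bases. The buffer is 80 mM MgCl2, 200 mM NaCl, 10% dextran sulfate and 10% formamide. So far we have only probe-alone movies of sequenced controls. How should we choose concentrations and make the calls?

Build your calibration around a dwell time that falls as competitor rises. A complementary oligo at 100–600 nM can markedly shorten the probe's stays as well as reduce total binding, although your construct has no designed toehold. Treating it purely as a plug for empty gaps risks overestimating dwells and choosing exposures that are too long.

1. On your controls, keep the probe at 100 nM and add 0, 100, 200, 300 and 600 nM competitor. Do this separately for the match and a single mismatch, which should suppress binding much less.

2. Fit the dwell distribution afresh in every condition. This is the step that matters most. You will often need two exponentials, whose populations a₁ and a₂ give the mean τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂).

3. Graph 1/τ against concentration C and try 1/τ = 1/τ₀ + kC, where τ₀ is the probe-alone dwell. Get k from your data, since toehold-free rates for long duplexes may be far too slow.

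4. Count events per molecule per minute. Blocking lowers this number, but so does missing brief events, so repeat a condition with shorter exposures. Finish without competitor to see whether sites have been lost.

5. Compare the oligos by localizations per molecule, remembering that this combines how often the probe binds with how long it stays.

6. Pick the concentration with the strongest contrast between match and mismatch. Threefold excess over 100–200 nM probe is a sensible start.

7. Apply all four competitors and call the base complementary to the one leaving the fewest localizations. Drop poorly sampled molecules, and confirm accuracy on your sequenced controls.

The support for shortening is strongest for a short gap in buffer like yours, but experience elsewhere is uneven and active displacement remains unproven. Check your own curve, recheck after any buffer change, and use a blocking-only model if τ does not move.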